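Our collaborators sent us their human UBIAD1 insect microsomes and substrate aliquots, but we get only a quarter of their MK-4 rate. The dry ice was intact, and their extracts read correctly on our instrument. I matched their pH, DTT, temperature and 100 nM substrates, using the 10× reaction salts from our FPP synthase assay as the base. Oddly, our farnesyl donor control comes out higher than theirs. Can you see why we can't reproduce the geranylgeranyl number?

My best bet is magnesium in the FPP synthase salts, which usually supply several millimolar. With human UBIAD1 in microsomes, added magnesium suppresses the GGPP reaction, which runs best with none added, but stimulates the FPP reaction. That would explain the donors moving in opposite directions, which damaged microsomes would not. Not every UBIAD1 preparation responds this way, so confirm it in yours.

Ask for your collaborators' complete recipe, then run both donors in their exact buffer, their buffer plus your magnesium concentration, your buffer, and yours without magnesium. If the pattern follows magnesium, you have your answer in one run.

These are the causes and fixes, likeliest first:

1. Your magnesium is too high for GGPP. Titrate 0, 0.1, 0.3, 1 and 5 mM added magnesium chloride separately for each donor, and report the concentration with each rate. UbiA enzymes generally need divalent metal, but microsomes may carry enough, so don't add EDTA to the zero.

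2. Something else in the salts changes donor preference. Suspect this if their buffer works but omitting magnesium from yours doesn't. Look for Triton or Tween, which can partition the two donors differently, or manganese, and omit each in turn.

3. GGPP is being lost during handling. This moves to the top if their buffer also fails, since adsorption matters at 100 nM. Bring the stock to room temperature, vortex, dilute in its original solvent and add it last to reactions already containing microsomes, keeping solvent around 1% or less. Use the same tubes they do.

If the gap survives all that, try fresh GGPP and compare 15, 30 and 60 minute time courses in both labs at the same protein concentration and volume, ideally using a tube of their actual buffer.

If your final recipe includes magnesium, never premix GGPP with the 10× salts, where it meets ten times the final concentration. Expect your farnesyl rate to fall to their value once the conditions match.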